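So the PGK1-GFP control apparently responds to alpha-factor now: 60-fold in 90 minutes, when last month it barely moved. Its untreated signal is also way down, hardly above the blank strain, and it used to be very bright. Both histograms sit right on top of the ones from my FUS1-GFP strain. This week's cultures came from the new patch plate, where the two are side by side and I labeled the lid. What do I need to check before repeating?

Your "PGK1-GFP" culture is almost certainly the FUS1-GFP strain. A dim baseline, strong induction and matching histograms all fit. The lid may have rotated relative to the patches, or you may have picked the neighboring patch or patched the same strain twice.

Check both patches under a blue light or microscope, or suspend a little of each and run it untreated. Real PGK1-GFP should be obviously bright. One bright and one dim patch points to a labeling or picking error, while two dim patches suggest FUS1-GFP was patched twice. If the matching FUS1 histograms were also from this week, both cultures were FUS1-GFP, so simply swapping the labels on the data won't fix it.

Either way, restreak both strains from frozen stocks onto separate plates, labeled on the base, and start from single colonies. Before the full repeat, test each with and without alpha-factor for 90 minutes alongside the blank strain, at last month's settings. PGK1-GFP should be bright and nearly flat, and FUS1-GFP dim and inducible. Only if the fresh PGK1 stock still induces would I run colony PCR, with a forward primer in each promoter and a reverse primer in GFP, and go back to an earlier stock.

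Discard the patch plate once you've checked it, and flag any other experiments or stocks started from it.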